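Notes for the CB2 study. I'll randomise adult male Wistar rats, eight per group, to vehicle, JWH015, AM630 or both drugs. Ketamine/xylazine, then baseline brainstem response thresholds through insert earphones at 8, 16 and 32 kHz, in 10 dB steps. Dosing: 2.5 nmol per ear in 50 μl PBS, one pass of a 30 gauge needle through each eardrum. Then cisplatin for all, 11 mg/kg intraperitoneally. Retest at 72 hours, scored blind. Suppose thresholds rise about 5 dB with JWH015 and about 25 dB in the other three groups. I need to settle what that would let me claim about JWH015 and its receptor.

The comparison that matters is the roughly 20 dB gap between JWH015 and vehicle. Baselines come before the injection, so could the puncture or leftover fluid be adding a conductive loss to the shifts? It could add a little, but every group gets the same needle and volume, so it should raise all four alike. To create the gap, it would have to spare the JWH015 ears while affecting ears given JWH015 plus AM630, and I see no plausible reason for that. The JWH015 group also sets a rough ceiling: those ears were punctured and filled too, and lost only about 5 dB from all causes together. A small hole and residual fluid at 72 hours cannot explain this pattern.

The gap spans two of my 10 dB steps, so it should be resolvable with eight randomised rats per group and blind scoring, given ordinary scatter. I'll treat the rat as the unit, averaging its two ears, and report differences with confidence intervals at each frequency.

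For the receptor, the two AM630 groups have to be read together. Adding this CB2 antagonist returns the shift to about 25 dB, so it removes the benefit of JWH015. Given alone, it matches vehicle, which argues against it causing extra damage that merely cancels an unrelated protection. That is the pattern expected when agonist and antagonist act at the same receptor.

I could claim that transtympanic JWH015, given before cisplatin, reduces the threshold shift at 72 hours by about 20 dB in male Wistar rats, and that AM630 blocks this protection. That is good pharmacological evidence that JWH015 protects hearing through CB2.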